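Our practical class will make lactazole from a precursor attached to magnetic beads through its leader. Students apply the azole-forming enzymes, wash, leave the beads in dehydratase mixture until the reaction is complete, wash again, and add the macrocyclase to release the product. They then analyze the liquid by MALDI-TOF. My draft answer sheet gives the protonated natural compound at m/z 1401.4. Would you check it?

Each MALDI peak records how many waters the peptide lost before ring closure released it. Your students finish dehydration without macrocyclase, and preformed azoles do not stop any of the five free serines from reacting. Expect mainly Dha4-lactazole near m/z 1383.4, one water below your answer.

Have them inspect 1383.4, 1401.4 and 1419.4. The heaviest should dominate if dehydratase and macrocyclase are applied together after the azoles, and the native peak if all enzymes are applied at the outset. Tethering could change the rates, so try those three schedules before class.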